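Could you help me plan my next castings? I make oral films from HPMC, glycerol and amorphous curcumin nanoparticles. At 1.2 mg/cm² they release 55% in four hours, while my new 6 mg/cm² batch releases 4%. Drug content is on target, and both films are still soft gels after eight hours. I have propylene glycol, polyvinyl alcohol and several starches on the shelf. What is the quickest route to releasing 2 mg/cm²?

Start with the starches. Your released mass fell from 0.66 to 0.24 mg/cm², so adding drug has reduced delivery. Most likely, the particles dissolve faster than curcumin can leave the gel, and it precipitates inside.

First, compare total dose per vessel volume with measured solubility, to rule out a saturated medium.

Next, cast at 6 mg/cm² in hydroxypropyl starch and in pregelatinized starch, keeping both HPMC films as controls. Faster-disintegrating matrices can release over half of a heavy load, and you need a third. Skip the propylene glycol and polyvinyl alcohol for now. Neither is likely to restore release, and screening at low loading could make an additive look misleadingly useful.

Record complete disintegration times and full curves in percentage and mg/cm². Breaking up a few hours sooner may suffice, although there is no known threshold and polymers differ in other ways too.

The precipitation explanation is inferred, so assay the spent HPMC and examine it by X-ray diffraction. Finally, check your best starch film for content uniformity and crystallization during storage.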